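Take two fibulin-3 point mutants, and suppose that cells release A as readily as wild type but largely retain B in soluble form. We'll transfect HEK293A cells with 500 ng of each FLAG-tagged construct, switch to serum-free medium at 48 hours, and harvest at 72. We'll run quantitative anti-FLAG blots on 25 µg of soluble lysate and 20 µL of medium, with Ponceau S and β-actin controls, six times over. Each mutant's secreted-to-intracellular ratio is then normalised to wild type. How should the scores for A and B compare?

Fibulin-3 folds in the endoplasmic reticulum before release, so the medium reports what left the cells during the final 24 hours, while the soluble lysate reports what remains inside. Dividing one FLAG signal by the other largely cancels differences in expression. We load different fractions of the lysate and medium, but we sample every construct alike, so normalising to wild type removes that scaling too.

We therefore expect A to score close to 1 and B well below 1. Retention weakens B's band in the medium and, because the protein stays soluble, leaves it visible in the lysate. If B's secreted signal fell to a quarter and its intracellular signal doubled, for example, it would score about 0.13.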